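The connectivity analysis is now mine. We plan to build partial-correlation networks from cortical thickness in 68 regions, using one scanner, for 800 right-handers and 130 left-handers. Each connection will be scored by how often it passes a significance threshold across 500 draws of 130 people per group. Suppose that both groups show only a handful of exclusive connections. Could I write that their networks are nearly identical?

I'd be arguing for similarity after making the more sensitive half of the comparison as insensitive as the other. Whether an effect clears a threshold depends on the number of observations as well as on its strength. With small draws, modest effects fail most of the time, including those that distinguish the groups.

So a connection peculiar to right-handers might pass regularly with 800 people but only occasionally with 130. Its score would shrink, and I'd report a likeness that our data could have contradicted. The left-handers' list could be short simply because there are few of them, which no resampling will cure.

I couldn't write that sentence, then. For causal graphs, keeping full size usually ranks the big group's unique edges better, despite admitting some weak shared ones, and matching is useful in the opposite direction. That may not carry over to partial correlations, so I'll plant known differences in simulated groups of 800 and 130 and compare AUROC and precision-recall area both ways.

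My provisional plan is to bootstrap left-handers at 130 throughout. For right-hander connections, I'll subtract their frequencies from those of right-handers bootstrapped at 800. For left-hander connections, I'll start with the left-hander frequencies and subtract those from 130 right-handers drawn repeatedly without replacement.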